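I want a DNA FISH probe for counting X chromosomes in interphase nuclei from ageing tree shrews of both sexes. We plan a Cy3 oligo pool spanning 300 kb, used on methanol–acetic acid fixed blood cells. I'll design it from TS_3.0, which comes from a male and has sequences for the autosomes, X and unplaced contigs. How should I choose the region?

You are going to let one short stretch stand for a whole chromosome, using a map that has no place for another chromosome present in its source. Sequence in that position can be merged into something else and inherit its name. If your stretch were Y carrying an X label, males would show the single spot you expect, while females could show none. The probe would seem validated in males, and you would then record their loss of Y as loss of X.

A reference with no Y listed can still include megabases of it, within X or even an autosome. For TS_3.0, avoid X at about 4.54–6.14 Mb, and keep any autosomal control probe out of the first 3.1 Mb of chromosome 26. Both have male-only coverage.

Choose by measured depth. Get DNA reads from about three animals per sex at 12–18-fold, normalise each to its autosomes, and plot along X with zero-coverage sites retained. The chromosome average will hide the problem. Where females fall below about 30% of males, suspect Y and confirm with male-specific PCR. Clearing that threshold doesn't rule Y out, so order a repeat-poor 300 kb across which females consistently have twice the male depth.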